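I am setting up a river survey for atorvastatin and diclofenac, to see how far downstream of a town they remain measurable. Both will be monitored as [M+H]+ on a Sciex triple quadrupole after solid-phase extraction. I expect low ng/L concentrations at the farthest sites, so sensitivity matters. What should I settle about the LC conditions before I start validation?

Settle the mobile phase additive by trying two. It is tempting to accept 0.1% formic acid for any positive-mode method, but most sartans give around ten times more signal with 1 mM ammonium fluoride on at least one Agilent 6495 with a Jet Stream source. You have different drugs and a different instrument, so whether you would gain anything is unknown. The possible difference justifies six injections.

Spike a river extract with both drugs at 5–10 ng/mL. Inject 2 µL in triplicate with 0.1% formic acid, flush thoroughly, and repeat with 1 mM ammonium fluoride. Use the same column, gradient and source settings throughout. Open up the acquisition windows, since either peak may move.

For each drug, examine the area and signal-to-noise of the less intense transition. Area alone can mislead you if the background rises too. If fluoride gives better signal-to-noise for the drug that will be hardest to quantify downstream, validate with fluoride. Otherwise, validate with formic acid.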